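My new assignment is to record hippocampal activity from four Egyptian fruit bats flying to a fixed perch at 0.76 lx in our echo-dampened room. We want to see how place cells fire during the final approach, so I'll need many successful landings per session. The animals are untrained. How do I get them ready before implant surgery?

I mustn't count on echolocation to carry them through learning in near darkness. Started there, they won't reach 80% landings even in roughly 100 trials. Taught in the light, they quickly recover that level after dimming.

So I'll train at 28 lx to at least 80% for two straight days, then add about 90 lit trials, since an earlier switch would be a gamble. Next comes retraining at 0.76 lx with the perch untouched, because they rely on its remembered location. I'll book each surgery only after that bat passes in dim light.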